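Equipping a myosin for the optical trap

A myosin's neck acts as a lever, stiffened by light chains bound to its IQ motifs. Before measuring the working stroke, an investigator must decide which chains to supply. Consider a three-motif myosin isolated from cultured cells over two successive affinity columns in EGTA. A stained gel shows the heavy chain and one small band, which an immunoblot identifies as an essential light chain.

Columns, like washed beads, retain the partners that dissociate slowly. The lone band may therefore represent just one site. Calmodulin could fill the other two in the functioning, calcium-free motor and nevertheless drain away in EGTA. Flooding the trap chamber with essential chain might then put the wrong subunit on the lever.

To find out, perform the isolation in both 1 mM calcium and 1 mM EGTA, using a neckless construct as the control. Calcium can preserve calmodulin binding through the washes, although it strips calmodulin from some myosins and should not be carried into motility buffers on this evidence.

The decisive functional test is add-back, whatever the gels show. Coexpress both chains with the motor, purify with free calmodulin, and measure gliding in EGTA while varying each chain alone and in combination. Cover roughly 0–10 µM calmodulin. When calmodulin accelerates gliding and excess essential chain opposes it, use saturating calmodulin in the trap and rely on coexpression for the essential chain.

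Not every myosin behaves this way. One that is fully occupied and indifferent to additions can be used as purified.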